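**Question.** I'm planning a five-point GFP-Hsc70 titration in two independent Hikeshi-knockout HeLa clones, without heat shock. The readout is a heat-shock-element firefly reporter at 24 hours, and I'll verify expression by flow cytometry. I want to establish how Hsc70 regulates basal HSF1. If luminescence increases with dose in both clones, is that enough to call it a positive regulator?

**Best answer.** Flow cytometry will show that the protein exists, but your interpretation needs it inside a particular organelle. Getting there depends on the cell's machinery as well as on the protein, and when that machinery is out of action you end up studying a stalled intermediate. Plant biologists see this in dark-incubated leaf cells, where a protein can enter the chloroplast yet miss its internal membranes, probably for want of the proton gradient built up in light.

Both of your clones lack Hsc70's nuclear carrier, so their agreement won't help. In each, the fusion will be largely separated from HSF1 and surrounded by firefly luciferase, an unstable protein that it chaperones. Untargeted Hsc70 does increase luminescence in this background. Longer enzyme life is a plausible, unproven reason, and you risk assigning the regulation the wrong sign.

No, then. Loading cells with Hsc70 doesn't restore what Hikeshi did, and a side effect may decide which way your curve goes. Run the titration with a classical nuclear localization signal on Hsc70, which suppresses the reporter dose-dependently. Keep your present construct and an export-tagged one for comparison, and locate all three under the microscope. Correct every dose against matching wells with constitutive firefly luciferase, and assign a direction only when qPCR of HSPA1A, DNAJB1 and HSPH1 agrees with the reporter.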